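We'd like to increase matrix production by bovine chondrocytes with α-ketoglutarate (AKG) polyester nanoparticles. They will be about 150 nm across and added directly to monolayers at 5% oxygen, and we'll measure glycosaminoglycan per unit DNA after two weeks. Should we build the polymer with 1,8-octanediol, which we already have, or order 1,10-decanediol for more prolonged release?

Changing the linker in a degradable material also changes the chemical that it leaves behind. If cells tolerate that leftover poorly, it can cancel the benefit of the active ingredient, however good the release profile looks.

Your chondrocytes will get a molecule of diol with each AKG, possibly concentrated inside them if they ingest the particles. A fall in matrix caused by the linker would be easy to misread as a failure of AKG.

I'd start with octanediol, because tolerability should come before slow hydrolysis. In pre-osteoblasts its particles promote differentiation, while decanediol particles suppress it, probably partly because that diol is more toxic. For cartilage cells this is only a suspicion, and needs a pilot.

Polymerize AKG and octanediol 1:1 at 120 °C under vacuum for 36 hours. Check proliferation with the free diol up to 2.5 mM, but titrate the finished particles as well, since a harmless concentration in the medium may not be harmless after uptake. Commit to the polymer if glycosaminoglycan exceeds untreated, diol-only and size-matched PLGA controls without a loss of DNA.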